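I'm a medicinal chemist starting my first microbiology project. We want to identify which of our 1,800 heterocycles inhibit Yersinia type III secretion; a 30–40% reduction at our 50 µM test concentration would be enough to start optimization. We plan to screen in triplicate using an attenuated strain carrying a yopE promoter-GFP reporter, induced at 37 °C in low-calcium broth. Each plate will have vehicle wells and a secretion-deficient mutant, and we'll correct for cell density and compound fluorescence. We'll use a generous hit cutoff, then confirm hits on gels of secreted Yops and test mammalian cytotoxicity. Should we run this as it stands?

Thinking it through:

False positives are reasonably well covered. Density and fluorescence corrections catch the common optical and growth artifacts, gels will reject compounds that merely dim GFP, and cytotoxicity testing follows. None of those steps, however, recovers an inhibitor that the first screen misses.

The reporter measures transcription, which is linked to secretion by feedback. In low calcium, a working apparatus exports the negative regulator LcrQ, called YscM in some strains, and yop expression rises. A secretion-deficient mutant retains the regulator and stays dim, so the plate controls should separate well.

But that mutant represents a complete, permanent block, while the desired compounds leave 60 to 70% of secretion running. That remaining activity may export enough regulator to keep the promoter almost fully on. Stable GFP accumulating through induction could further hide a modest delay. An excellent control window would then say little about sensitivity to the inhibition being sought. Triplicates and a generous cutoff help with small signals, but cannot recover compounds that leave the signal unchanged.

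The exact relationship in this strain is uncertain, but the feedback makes missed partial inhibitors a serious enough risk that the screen should not run as it stands. The better plan is to make the primary readout secreted protein, for example a supernatant Yop ELISA or dot blot normalized to cell density, which is manageable for 1,800 compounds. Before starting, dilute vehicle supernatant to 60 to 70% and confirm that the assay reliably distinguishes it from undiluted material. The planned gels and cytotoxicity tests can then follow unchanged.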